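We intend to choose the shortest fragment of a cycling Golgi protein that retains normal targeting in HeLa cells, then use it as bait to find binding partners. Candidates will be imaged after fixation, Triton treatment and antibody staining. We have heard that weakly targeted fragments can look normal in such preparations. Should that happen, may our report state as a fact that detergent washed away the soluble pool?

Interpretation. The report may offer washout only as a possible explanation. A falsely normal appearance is known for a GBF1 truncation in Triton-permeabilized HeLa cells, but stained and live samples differ in processing, detection and scoring. Staining, imaging settings or fixation trapping briefly bound molecules could also account for it. Processing can remove true targeting too, so stained images could lead us either to accept a poor bait or to discard a good one.

Primary measurement. Bait selection will rest on the Golgi's share of fluorescence in living cells. Fluorescent fragments and full-length protein will be expressed at matched, near-endogenous levels, with the free tag as a baseline for overlapping cytosol. Cells will receive 1 µM BODIPY TR ceramide complexed with BSA for 30 minutes at 37°C, followed by a wash and a 30-minute chase. Confocal acquisition at 37°C will register dim cytosol and leave the Golgi unsaturated.

Calculation. Golgi masks will come from the ceramide channel, initially thresholded at the image mean plus five standard deviations. Cell outlines will use the protein channel's mean. We will inspect both and hold the rule constant. After background subtraction, percent targeted equals 100 × summed Golgi fluorescence / summed whole-cell fluorescence. Each construct will contribute 20–30 cells across independent transfections. The reference is full-length protein, which may score only about a tenth, and low scores will not be described as zero binding.

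Check on processing. Because laboratories obtain differing results, we will measure full-length protein, fragments and free tag live, after fixation and after permeabilization, with identical settings and a marker that withstands processing. Stained images will count as evidence only where the shares hold steady and the antibody agrees.

Decision. We will report any discrepancy as an observation with its cause left open, and take forward the shortest fragment whose live share matches full-length protein.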